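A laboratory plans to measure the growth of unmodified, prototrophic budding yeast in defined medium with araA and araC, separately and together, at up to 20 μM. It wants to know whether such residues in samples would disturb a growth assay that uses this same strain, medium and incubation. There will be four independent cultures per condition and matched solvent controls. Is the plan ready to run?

Model answer: Both compounds act only after cells convert them, so normal growth can conceal a vulnerable target. That may well happen here. On defined medium lacking thiamine, adenine, uracil and leucine, yeast resists them mainly through poor initial phosphorylation. Anyone comparing replication mutants would add human adenosine kinase and deoxycytidine kinase, which sensitise cells without a foreign transporter.

Poor activation misleads, though, only if growth is used to infer something about the target. This laboratory asks whether its own assay strain is disturbed, and a drug that stays inactive in the test will stay equally inactive in the assay. The plan is ready, and should be run with the unmodified strain.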